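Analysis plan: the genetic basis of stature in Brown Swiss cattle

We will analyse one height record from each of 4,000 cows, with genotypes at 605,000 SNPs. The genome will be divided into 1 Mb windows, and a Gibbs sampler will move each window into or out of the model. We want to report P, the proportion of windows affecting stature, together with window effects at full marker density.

Rationale. P will not be read from the dense fit without calibration. For simulated cattle traits at about 150 SNPs per record, a common-variance model admits nearly all windows when roughly a tenth are causal. The extra windows might be borrowing signal from linked causal loci, but the stronger candidate is that they fit chance variation in the residuals. Window-specific variances will not be used to estimate P, because they can mute a window without removing it and so leave P close to its start.

Calibration traits. We will simulate a few traits with known P on all 4,000 cows, using a few hundred common causal variants and a heritability appropriate to stature. Further traits will include rarer variants, since real stature may involve them.

Panels. We will use the full panel and about 50,000 evenly spaced SNPs, which gives roughly a dozen per record. Each SNP in an included window of m SNPs will have inclusion probability min(1, k/m), with k = 2 for the full panel and k = 10 for the reduced one.

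Prior. The effect variance will have prior mean Va/(H × P₀ × W × k). Here Va is additive genetic variance, H is mean heterozygosity, P₀ is the starting or fixed proportion and W is the number of windows. We will use a scaled inverse chi-square distribution with four degrees of freedom and a scale of half that mean.

Acceptance. The common-variance model will run on both panels from 0.04 and 0.4. Recovery of the simulated P is the deciding criterion, as chains may converge on the same overestimate.

Decision. If the full panel qualifies, we will estimate P there. If only the reduced panel qualifies, we will fix its estimates in dense runs of the simulated traits and compare these with runs given the true P. Close agreement will lead us to treat stature the same way, with window-specific variances allowed once P is fixed. If neither qualifies, we will report window effects under several assumed values of P.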